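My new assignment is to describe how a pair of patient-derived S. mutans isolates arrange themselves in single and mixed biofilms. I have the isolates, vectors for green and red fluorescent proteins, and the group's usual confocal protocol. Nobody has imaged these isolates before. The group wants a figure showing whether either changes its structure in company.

A fluorescence image shows the architecture of an isolate together with its construct, and the same mCherry construct can clump one isolate without affecting the next. I cannot predict which, as the evidence is scant. Nor can I trust matching growth or biomass, which can conceal different structures.

I will therefore make green and red versions of both, and postpone mixing until I have imaged all four alone beside their parents. That needs at least three independent experiments, five sites per sample, a shared counterstain in its own channel, and fluorescent dextran for glucan. Any version whose form, coverage, aggregate size or thickness reliably strays from the parent beyond replicate noise gets discarded.

The survivors determine my colors. With four, I will try both pairings and see whether structure follows the isolate. Without a usable pair, I will rebuild with another reporter or vector.

For the figure, I will compare 1:1 mixtures with the same labeled strains alone at matched total inoculum, showing height, volume per area, overlap and side views.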